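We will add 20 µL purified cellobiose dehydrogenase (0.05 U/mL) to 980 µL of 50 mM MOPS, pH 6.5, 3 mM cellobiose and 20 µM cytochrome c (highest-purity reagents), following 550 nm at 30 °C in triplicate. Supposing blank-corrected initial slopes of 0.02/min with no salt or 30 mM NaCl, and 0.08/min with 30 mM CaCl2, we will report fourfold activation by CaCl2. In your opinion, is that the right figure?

The slopes give 0.08/0.02, a fourfold increase. The faster rate reduces roughly 4 µM cytochrome c per minute, so 20 µM allows an initial slope to be measured. Could divalent metals carried in with the proteins have shifted the baseline? Calcium promotes electron transfer between the enzyme's flavin and haem domains through weak electrostatic interactions that generally need millimolar concentrations. Even 100 µM metal in the enzyme stock would become 2 µM in the cuvette, and one ion per cytochrome c would add only 20 µM, over a thousand times less than the added calcium. That is too little to matter, so fourfold activation by 30 mM CaCl2 is the right figure under these conditions.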